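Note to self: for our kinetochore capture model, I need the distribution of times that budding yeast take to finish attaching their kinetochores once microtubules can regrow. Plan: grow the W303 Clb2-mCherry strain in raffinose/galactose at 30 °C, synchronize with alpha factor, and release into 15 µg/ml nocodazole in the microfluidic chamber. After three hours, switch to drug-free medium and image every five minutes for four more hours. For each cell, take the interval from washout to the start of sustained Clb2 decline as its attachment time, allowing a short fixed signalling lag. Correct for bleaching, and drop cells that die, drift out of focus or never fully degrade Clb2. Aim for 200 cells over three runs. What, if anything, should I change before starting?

The model needs attachment times, and I will be recording Clb2 destruction, so the question is whether a cell can reach the second event without completing the first.

Cells leave alpha factor with some spread in timing, but three hours should bring nearly all of them to mitosis, even in raffinose and galactose. They then accumulate Clb2 while unattached kinetochores restrain the APC. By washout, many will have been arrested for an hour or more, and I will watch for another four.

During that time a cell has two ways out. It can attach its kinetochores and silence the checkpoint, or it can slip through while the checkpoint is still signalling. Both lead to sustained Clb2 loss. A slipping cell may remain alive and in focus throughout the movie, so my exclusions would not remove it. The slowest cells to attach have the most opportunity to slip, which could replace the tail of my capture distribution with the kinetics of a different process. No fixed lag would repair that.

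Drug clearance could delay regrowth, but under steady perfusion I expect mostly a shared offset. Slow mCherry maturation matters little for the onset of destruction, since mature protein is degraded too. Bleaching is already covered, and five-minute sampling only blurs the fastest events.

The last loss occurs in analysis. Cells that never degrade Clb2 may be precisely those still trying to attach, so dropping them shortens the distribution again. Collecting 200 cells would only make these biases more reproducible.

Before starting, I will add Mad2-GFP and time attachment by the lasting disappearance of its bright kinetochore foci, keeping Clb2 to identify exit. Cells that begin degrading Clb2 with a focus still present will count as slippage, with attachment unfinished at that time. Cells still waiting when lost or when filming ends will stay in as censored observations. My one control will be a chamber kept in nocodazole, to see whether foci remain detectable for the whole movie and as cells slip. I am confident Clb2 alone cannot distinguish the two routes, though I cannot predict how common slippage will be.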